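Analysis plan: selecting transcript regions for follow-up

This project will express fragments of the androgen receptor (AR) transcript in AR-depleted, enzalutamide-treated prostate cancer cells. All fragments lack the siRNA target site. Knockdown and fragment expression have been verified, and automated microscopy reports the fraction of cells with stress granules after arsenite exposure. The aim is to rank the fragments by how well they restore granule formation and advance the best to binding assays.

The natural first choice would be to rank fragments at one endpoint in 500 µM arsenite. However, AR depletion only postpones assembly, and doses above about 100 µM erase the difference, so that ranking could be mostly noise.

We will instead use the mild stress to which enzalutamide sensitizes these cells. Following 24 hours with 10 µM enzalutamide or vehicle, control-siRNA cells will receive 0, 10, 20, 50 or 100 µM arsenite for 60 minutes. The working dose, anticipated near 20 µM, will be the lowest giving clear granules in combination while single treatments remain at background.

Plates will be fixed at 30, 60 and 75 minutes. At each early time, rescue will be calculated from granule-positive fractions as (fragment − knockdown) / (control − knockdown), with empty vector in both reference groups. The 75-minute plates will document catch-up only, because the denominator should then approach zero.

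As this window is not widely validated, times will follow control kinetics. Ranking will proceed only after an independent siRNA reproduces the early deficit.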